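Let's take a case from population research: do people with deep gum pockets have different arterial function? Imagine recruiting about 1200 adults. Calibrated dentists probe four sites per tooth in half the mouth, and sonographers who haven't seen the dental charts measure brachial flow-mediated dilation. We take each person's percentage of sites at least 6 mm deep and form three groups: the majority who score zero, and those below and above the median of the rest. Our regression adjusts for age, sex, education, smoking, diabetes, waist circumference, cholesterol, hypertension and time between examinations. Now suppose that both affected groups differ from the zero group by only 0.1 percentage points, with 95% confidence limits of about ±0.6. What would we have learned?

We can follow a deep pocket from the mouth to the regression. First it has to be on a tooth that is still there. Extraction removes it, and treatment or recession can make it shallow, so some people with past disease score zero, while toothless people have no score. That matters for lifetime periodontitis, but our question concerns people who have deep pockets now.

Next the probe has to find it. With four sites per tooth in half the mouth, we will miss some pockets, mostly in people who have only one or two. Widespread disease rarely escapes. If roughly 10 to 20% of our zero group were really affected, we would shrink a true contrast by about that fraction, and probably less because the missed cases are mild. Turning a one-point difference into 0.1 would require losing 90% of it. Keeping zeros separate and splitting the rest also lets the more extensive disease show itself, and we see no gradient.

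Finally, arterial widening becomes a percentage calculated from two diameters only a few tenths of a millimetre apart. That is noisy, but with sonographers unaware of the dental findings, the noise should mainly widen our interval, and it is already reflected in the ±0.6.

So we have learned that, at comparable values of the listed covariates, adults with deep pockets have much the same brachial dilation as those without. Taking the difference in its observed direction, the limits run from about −0.5 to +0.7 percentage points. Against typical dilation of roughly 5 to 7%, that argues against an average difference of a point or more, while leaving room for a few tenths. It is an informative null for current pocketing, though it does not settle the effects of lifetime disease or rare extreme cases.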